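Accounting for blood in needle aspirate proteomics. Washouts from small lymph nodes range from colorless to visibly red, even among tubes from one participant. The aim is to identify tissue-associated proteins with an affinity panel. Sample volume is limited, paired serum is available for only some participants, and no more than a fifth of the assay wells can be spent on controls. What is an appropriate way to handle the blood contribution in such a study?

Measure blood in every washout, adjust for it statistically, and use dilution-matched blood controls to confirm tissue enrichment. Avoid simple serum subtraction, since panel signals are often relative and nonlinear.

- Standardize the rinse volume, record pass order and color, and spin before freezing (400 g for five minutes, cold, then 2,000 g for ten minutes on the supernatant) to limit cell lysis.
- Don't select tubes by color. Without suction, default to the second pass's first rinse, which can be redder but tends to give richer, more consistent profiles. Confirm this in a few participants.
- Measure blood off the panel. Count red cells before spinning, and check hemolysis at 414 nm using 2 µL of supernatant. Add albumin, because colorless tubes can contain plasma, although lymph contributes albumin too.
- Model each protein against the blood measures, with participant as a random effect. Differently colored tubes from one person are informative if you account for pass and rinse order.
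- In paired samples, look for washout-to-serum ratios well above those of liver-derived plasma proteins.

Per 96 wells, you can afford 19 controls. I'd allow about ten for the manufacturer's requirements, two for pooled washout, one for a needle rinse blank, and six for finger-prick blood from a subset of participants, drawn into identical needles and processed like the washouts. If that's unavailable, use a pale pool spiked with whole blood at 0, 0.01, 0.1, 0.5, 2 and 10% before spinning. Run sera as study samples, diluted about 1:100 for 1 mL rinses or to similar albumin levels.

Trust candidates that are enriched over serum, are low in the blood controls or flat with added blood, and recur across participants. If numbers are too small for modeling, use those three filters alone.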